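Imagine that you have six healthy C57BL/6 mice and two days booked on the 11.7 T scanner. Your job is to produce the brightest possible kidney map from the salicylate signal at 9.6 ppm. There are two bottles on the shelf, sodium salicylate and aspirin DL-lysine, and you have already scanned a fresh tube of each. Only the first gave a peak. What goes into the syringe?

Answer from the tubes, and you will probably discard the better agent. A mouse turns aspirin into salicylate in minutes, and getting to the tissue then seems to count for more than starting out visible. Expect the aspirin salt to brighten kidneys more quickly and something like three times as much. That figure is provisional, so split your mice between the bottles. Once you know the dose is tolerated, give 100 µL at 300 mM intravenously, subtract the preinjection saturation transfer, and compare at 30–40 minutes, where both curves top out.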